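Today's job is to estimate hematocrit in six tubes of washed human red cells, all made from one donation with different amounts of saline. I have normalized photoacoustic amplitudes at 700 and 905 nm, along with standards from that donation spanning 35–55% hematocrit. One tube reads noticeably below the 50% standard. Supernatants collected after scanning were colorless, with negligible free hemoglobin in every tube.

Could that weak signal mean broken cells? It could if a dense suspension were partly lysed, since near-infrared amplitude then drops without any hemoglobin leaving. But these supernatants contain essentially no hemoglobin, so the cells are intact and the usual calibration applies.

I will unmix each amplitude pair into oxyhemoglobin and deoxyhemoglobin, add the two, and plot that sum against the standards' hematocrits. Then I will read the six unknowns from the curve. The weaker tube simply has fewer cells per volume, and I will report it that way.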